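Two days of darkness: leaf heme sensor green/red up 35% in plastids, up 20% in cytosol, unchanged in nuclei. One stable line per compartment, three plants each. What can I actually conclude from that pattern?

You can conclude that the ratio rose in two lines after darkness, provided the shifts exceed plant-to-plant scatter. If heme quenches your sensor's green signal, that fits lower labile heme in plastids and cytosol, but it doesn't yet establish a heme change or a difference between compartments.

- Compartment is confounded with line, since three plants replicate only one transformation event.
- The percentages aren't directly comparable, because the response is nonlinear and starting occupancy may differ. The nuclear sensor could be flat because it is saturated or nearly empty.
- Darkness changes stromal pH, chlorophyll background and protein turnover, all of which can shift ratios. Check the raw channels first, since falling red with steady green would make me suspect an artifact.

Next time, use three independent lines per compartment with about six plants each, alongside plants on the normal light cycle, all imaged at the same time of day. Subtract background from equally treated wild type. The most useful addition is a sensor that can't bind heme in each compartment, which should stay flat if the effect is real. Nuclear ratios may barely move even when you change heme synthesis directly. This varies between labs, so check your lines against mock after 24 hours in darkness with 1 mM 5-aminolevulinic acid to raise heme, or 500 µM gabaculine to lower it (succinylacetone is an alternative). If neither moves the nuclear ratio, its stability tells you little.

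For now, I'd report that "darkness increased the ratio in the plastid and cytosolic lines, consistent with reduced labile heme."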